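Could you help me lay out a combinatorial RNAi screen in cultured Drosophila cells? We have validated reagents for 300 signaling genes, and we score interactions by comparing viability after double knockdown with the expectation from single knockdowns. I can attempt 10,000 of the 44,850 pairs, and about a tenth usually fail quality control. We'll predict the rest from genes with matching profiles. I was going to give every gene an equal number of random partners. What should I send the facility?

Profiles can be matched only where both genes were tested with the same partners. After failures your coverage is 20%, so random assignment leaves two genes about 300 × 0.2² = 12 partners in common. Giving every gene an equal count won't lift that average. Such sparse overlap probably produces wrong neighbors, so with half or more of the map missing, I would test one reference panel against everything.

1. Check the choice first, because labs have had mixed results and fly cells may behave differently. If you can obtain a comparable dense map, mask it repeatedly under both layouts at your coverage, including failures, and compare predictions using your intended algorithm.
2. Reserve 700 attempts for validation. Find the largest m with m(300 − m) + m(m − 1)/2 within the remaining 9,300. That is 32 genes, requiring 9,072 pairs.
3. Pick those 32 at random. Send the facility every pair containing at least one of them, plus 700 random pairs among the other 268 genes. Even after failures, two genes should share about 26 partners.
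4. When the data arrive, lock away the validation scores. They must not contribute to similarities, features or fitting.
5. Sort each gene's neighbors by root mean squared difference across shared partners, which is Euclidean distance adjusted for their number.
6. For a pair A–B, gather A's scores with the five genes closest to B that were tested with A, then do the reverse. Add 25 scores between A's neighbors and B's neighbors, going further down both lists to bypass gaps.
7. Train a linear regression on those 35 inputs using measured pairs, and predict the rest.
8. Unlock the validation scores and correlate them with your predictions. Cross-validation on panel pairs alone could mislead you about the untested block.

Expect limited accuracy at this coverage, especially for positive interactions and genes unlike any panel member. Add network and genomic features if you have them, since they help most when maps are this sparse.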